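Light-activated probes are meant to identify the RNAs that a small molecule binds. Building in a capture tag can bury the true target under unrelated RNA, probably because the tag or its linker sticks weakly to RNA itself.

Degradation tags let researchers remove a protein on demand. In the parasite Toxoplasma, a fluorescent version on one kinase impairs gliding beforehand, probably through bulk, so removal appears harmless. Both tools disturb what they report.

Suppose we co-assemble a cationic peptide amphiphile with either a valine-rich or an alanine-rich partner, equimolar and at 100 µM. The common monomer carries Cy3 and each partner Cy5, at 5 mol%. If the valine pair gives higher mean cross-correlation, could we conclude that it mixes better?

We could not, because here too an attachment can add or obstruct contacts. The dyes correspond to the tags, and probably perturb each monomer differently, so valine's lead could be exaggerated, understated or false. Swapping dyes can change both mean and distribution, even at this loading and far from the β-sheet segment.

1. Image both assignments, and don't rank from images if swapping rivals the gap between pairs.
2. Test unlabeled mixtures for departures from additive circular dichroism near 220 nm.
3. Dilute unlabeled fibers 100-fold into D2O and follow each monomer by mass spectrometry, looking for converging exchange rates.
4. Rank qualitatively where the unlabeled tests agree.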